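When labeling purified extracellular vesicles (EVs) for fluorescence or colocalization nanoparticle tracking analysis (NTA), it is natural to add MitoLite Deep Red FX660 and PhenoVue Fluor 488 concanavalin A (ConA) together, since their targets differ. Yet co-incubation leaves little or no MitoLite signal in preparations where MitoLite alone labels roughly a fifth of the particles. Double positives are therefore missed too. This happens with size-exclusion-purified EVs from both JAr cell culture medium and bovine follicular fluid. Co-incubation also gives a weak ConA signal with JAr EVs and, with a stronger 640 nM ConA working solution, saturated fluorescence with follicular fluid EVs.

The cause isn't established. ConA bound to the EV surface may limit MitoLite entry or retention, although saturation or background from unwashed dye could also hide dim particles.

Stain sequentially, with MitoLite first. To 10 µL of EVs at about 1 × 10¹⁰ particles/mL in PBS, add 1 µL of MitoLite working solution, made by diluting the stock in PBS 1:50 for JAr EVs or 1:40 for follicular fluid EVs. Incubate in the dark at room temperature, then add 1 µL of 480 nM ConA without washing and continue to two hours in total. The best interval between dyes isn't established, but one hour is a reasonable start. Dilute to 1 mL with PBS and measure scatter and both fluorescence channels. These concentrations work on a ZetaView, and titrating each dye alone adapts them to your source and optics.

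Sequential staining gives distinct MitoLite-positive and ConA-positive populations from both sources. Expect each channel to keep from about two thirds to essentially all of its single-stain positive fraction.

Before running a series, split one preparation into single-stained and sequentially stained aliquots with matched doses, volumes and exposure times, and include a two-dye blank without EVs. Compare each channel's positive fraction (fluorescent concentration divided by scatter concentration) with that of its single stain. If the loss exceeds replicate variation, treat double positives as underestimates and first try less ConA or a longer MitoLite incubation.

The interference is known for this dye pair measured by NTA. Start with sequential staining for other EV sources too, and don't assume that the reverse order works or that other dye pairs and readouts are unaffected. Simultaneous staining remains reasonable for a pair whose channels both match their single stains. With MitoLite and ConA, incubate with MitoLite first and add ConA afterward.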